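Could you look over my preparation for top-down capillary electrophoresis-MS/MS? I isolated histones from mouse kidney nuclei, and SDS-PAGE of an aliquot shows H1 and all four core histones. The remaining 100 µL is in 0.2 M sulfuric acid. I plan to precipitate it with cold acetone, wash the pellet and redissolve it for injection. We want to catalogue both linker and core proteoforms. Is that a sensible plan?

Yes, go ahead with acetone. It becomes a concern when histones have been eluted from a gel into basic SDS buffer. There it can leave H1 undetectable and create +98 Da satellites, probably because base condenses acetone into products that react with protein. Those eluates call for trichloroacetic acid precipitation. Your histones are in sulfuric acid, and only an aliquot went onto the gel, so those conditions are absent.

1. Add 900 µL of cold acetone to the extract in a compatible tube, mix, and leave it overnight at −20 °C.
2. Spin at 16,000 × g for 10 minutes at 4 °C and draw off the liquid.
3. Rinse the pellet twice with cold acetone, spinning each time, to clear residual acid.
4. Air-dry it, dissolve it in LC-MS water, and dry it under vacuum.
5. Add your injection buffer once all the acetone has gone.

As with any precipitation, run equal fractions of the starting and recovered material on a gel to confirm that all five histones came through.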